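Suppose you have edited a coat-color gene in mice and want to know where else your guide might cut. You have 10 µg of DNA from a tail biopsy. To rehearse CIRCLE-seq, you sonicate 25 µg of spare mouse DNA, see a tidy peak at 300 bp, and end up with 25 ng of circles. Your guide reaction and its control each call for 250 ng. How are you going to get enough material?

Change the fragmentation step, and cut the DNA with enzymes instead of sound. You may be tempted to multiply your rehearsal by twenty and announce that you need 500 µg. That treats recovery as a constant, when it can depend enormously on how the DNA was broken.

Why didn't the tidy peak warn you? It reports only length. To survive exonuclease treatment, a fragment needs an adapter at both ends, so if one end in ten ligates, about one fragment in a hundred survives. Sonication may leave damaged ends, although that explanation is untested.

So put your DNA in buffer without EDTA, which inhibits the enzymes. Run a short time course on spare DNA extracted the same way, aiming for 300 bp. Then digest 4 µg of the biopsy DNA, make circles as usual, and divide their mass by the input.

You are hoping for several percent, but the evidence is slim, so let this pilot decide. Required input is 500 ng divided by recovery. At 5% or better, your biopsy covers both reactions.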